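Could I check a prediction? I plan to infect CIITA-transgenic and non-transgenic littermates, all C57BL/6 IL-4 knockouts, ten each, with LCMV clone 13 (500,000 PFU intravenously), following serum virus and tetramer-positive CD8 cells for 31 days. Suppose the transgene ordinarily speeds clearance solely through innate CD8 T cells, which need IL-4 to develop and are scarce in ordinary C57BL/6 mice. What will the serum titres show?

The obvious reading is that the two groups will look alike. Without IL-4, the transgenic mice can't develop their extra innate CD8 cells, and on your assumption those cells are the transgene's only way of speeding clearance.

What could undo that? IL-4 is missing everywhere, so I wonder whether weaker antibody or other responses might alter virus control independently. But both sets of littermates lack it, so any such effect would shift both curves. To hide a real difference, it would have to cripple control or make clearance very rapid in everyone, and neither is likely. LCMV control relies mainly on CD8 cells, Th1 and IL-21-mediated help, and IgG2c-biased antibody, none of which depends heavily on IL-4. Neutralizing antibody also generally arrives after most of your 31-day window.

So the straightforward prediction holds. Expect high viraemia in both groups over the first week or two, followed by a similar gradual decline, possibly with some mice still positive at day 31. The titres should overlap, with no earlier clearance in the transgenics.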